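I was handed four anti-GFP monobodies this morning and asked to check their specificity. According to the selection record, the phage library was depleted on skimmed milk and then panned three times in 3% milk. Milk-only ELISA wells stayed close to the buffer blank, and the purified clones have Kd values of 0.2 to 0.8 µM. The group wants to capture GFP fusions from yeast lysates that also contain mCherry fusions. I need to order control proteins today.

I should order mCherry as the main comparison and BSA as an unrelated control, then run the usual panel. A milk protein would come first if it were related to the target, as α-lactalbumin is to lysozyme, because depletion can leave clones that bind both. Here the target is GFP. Going through the caseins, α-lactalbumin, β-lactoglobulin, albumin, lactoferrin and immunoglobulins, I find no relative by sequence or fold. Even β-lactoglobulin's barrel belongs to a different family. The quiet milk wells give me no other reason to pursue the blocker.

The relative that matters is in the lysate, since mCherry shares GFP's fold. I will titrate both in twofold steps from about 0.08 to 10 µM, adding lower points if needed, and test BSA at 10 µM. The unselected monobody scaffold will go through the same panel.

For each clone I will report Kd(mCherry)/Kd(GFP) from matching orientations and fits, or a lower bound if mCherry gives no response. The most selective clone can then go into a pull-down, with untagged yeast lysate as the negative control.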